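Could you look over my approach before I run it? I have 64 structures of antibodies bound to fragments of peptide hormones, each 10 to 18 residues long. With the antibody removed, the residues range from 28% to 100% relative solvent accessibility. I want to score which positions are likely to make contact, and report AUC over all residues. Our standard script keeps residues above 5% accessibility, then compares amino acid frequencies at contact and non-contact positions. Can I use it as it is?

Yes, go ahead. An accessibility cutoff causes trouble with folded antigens, where it removes the core from the background. Spatially summed propensities then lose the surface-versus-core contrast that an all-residue AUC rewards, and a separate exposure term does not win it all back. Your least accessible residue is at 28%, so the 5% cutoff removes nothing. You would get exactly the same table without it.

Start by grouping related hormones and overlapping fragments, and keep each group within a single cross-validation fold. Label positions within 4 Å of the antibody as contacts. In each training set, give repeated sequences less weight, add pseudocounts, and calculate log[p_contact(a)/p_non-contact(a)] for each amino acid a. Use that table to score the held-out peptides.

Calculate an AUC for each peptide that has both contact and non-contact positions, then average within groups. Your counts will be small for rare amino acids, so resample the groups to see how stable the results are. Performance may be modest, since these peptides offer no buried residues as easy negatives.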